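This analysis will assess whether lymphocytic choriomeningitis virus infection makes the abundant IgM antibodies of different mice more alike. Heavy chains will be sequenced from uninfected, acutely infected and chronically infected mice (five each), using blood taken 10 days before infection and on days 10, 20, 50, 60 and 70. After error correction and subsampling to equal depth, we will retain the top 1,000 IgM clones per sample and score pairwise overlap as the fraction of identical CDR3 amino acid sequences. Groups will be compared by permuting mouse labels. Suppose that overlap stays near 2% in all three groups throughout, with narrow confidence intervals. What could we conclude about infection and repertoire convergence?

An overlap of 2% corresponds to about 20 shared CDR3s per pair of mice, so the measure is off the floor and has ample room to rise. Exact matching does miss relatives that differ by one or two residues. To conceal substantial convergence, however, infection would have to expand similar families in different mice while almost never expanding the same member. That is unlikely for IgM, which carries little somatic mutation, in mice that share germline segments and repeatedly generate the same easily made junctions. Selection for a common motif should bring those identical sequences into the top 1,000 along with their relatives, raising exact overlap too.

Equal depth makes the samples comparable, permuting mice respects the dependence among pairs, and narrow intervals exclude any sizeable increase over either baseline or uninfected controls. We would therefore conclude that neither acute nor chronic infection detectably increases CDR3 sharing among abundant blood IgM clones through day 70. This part of the repertoire remains largely individual to each mouse.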